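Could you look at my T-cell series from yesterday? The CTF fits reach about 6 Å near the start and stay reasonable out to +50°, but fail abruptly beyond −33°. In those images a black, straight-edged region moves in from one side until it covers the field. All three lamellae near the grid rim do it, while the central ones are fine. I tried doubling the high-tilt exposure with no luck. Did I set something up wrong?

Your imaging settings are probably fine. From your description, something solid is blocking the beam, most likely the AutoGrid rim or clip ring, since only the peripheral lamellae are affected. Extra exposure can't get through metal, so go back to your normal dose.

A grid bar or trench wall can cast a similar shadow. To distinguish them, tilt from −25° to −40° at low magnification. The rim obscures whole neighbouring squares, whereas a bar or wall casts a local shadow.

Yesterday's series are still worth reconstructing. Exclude the shadowed images, including partly covered ones, and realign, keeping the angle and dose records matched. A range of −33° to +50° gives more elongation along the beam, but is often adequate for morphology and can contribute to averaging.

For the next session:

- Mill near the grid centre and the middle of each square, staying several squares clear of the rim.
- Check that the grid is loaded with the milling direction perpendicular to the tilt axis, and centre the series on the lamella pretilt.
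- Take a low-dose, low-magnification image at both tilt extremes before queuing each lamella.

If a valuable cell lies near the rim, stop a few degrees before its shadow appears, around −30° here, and spread the saved dose over the usable tilts.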